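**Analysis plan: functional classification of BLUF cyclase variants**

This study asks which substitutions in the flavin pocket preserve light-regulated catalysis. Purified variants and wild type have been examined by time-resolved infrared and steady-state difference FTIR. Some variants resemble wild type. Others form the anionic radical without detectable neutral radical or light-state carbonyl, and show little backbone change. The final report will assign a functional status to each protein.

Status will be assigned from turnover under continuous light. No variant will be excluded on infrared evidence, because an apparently stalled protein with a weak FTIR difference can retain roughly wild-type efficiency.

Agreement between the infrared methods will not count as confirmation. Pulsed measurements may miss a low quantum yield, although sustained light can accumulate a substantial population if the lit state lasts seconds. Difference FTIR scales with the lit fraction in light minus that in darkness, so pre-activated protein cancels.

1. We will record visible absorption in darkness and under sustained illumination. Even a partial flavin red shift will flag a variant as a likely candidate for activity, but will not determine its status.
2. We will assay every protein under the same continuous illumination, coupling pyrophosphate release to NADH oxidation at 340 nm. This is the deciding measurement.
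3. We will compare absolute dark rates with wild type at matched enzyme concentration. An elevated rate will suggest a lit-like dark population, which would reduce both fold activation and the FTIR difference.
4. We will vary ATP and fit v = kcat[E][S]/(KM + [S]), where [E] and [S] are enzyme and ATP concentrations. We will report kcat, KM and kcat/KM, since preserved efficiency can conceal slower turnover.
5. We will verify the rates with quenched reactions, adding coupling reagents only after illumination.

Pending these assays, the report will state that no light state was detected by time-resolved infrared, that backbone changes were small, and that activity is undetermined.

The evidence for activity behind such spectra is narrow and gives no expected frequency. Low yield and dark pre-activation will be presented as hypotheses. We will not classify tyrosine analogues by a borrowed pKa cutoff, because fluorination also alters reduction potential and BLUF proteins differ in their tolerance of acidity.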